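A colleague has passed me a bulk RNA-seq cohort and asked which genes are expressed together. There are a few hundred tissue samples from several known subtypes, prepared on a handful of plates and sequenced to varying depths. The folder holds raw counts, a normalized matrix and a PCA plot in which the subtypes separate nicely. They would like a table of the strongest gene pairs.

That matrix assumes counts are proportional to library size, which fails for many genes. Scaling leaves steep genes trending upward and makes flat ones trend downward, enough to manufacture or cancel strong correlations. The PCA cannot clear it, and neither would a single plate.

So I'll begin with each normalized gene's Spearman correlation against log filtered raw library size. If about 95% sit inside ±2/√n for my n samples, I'm keeping the matrix.

Otherwise, I'll use RUV-III on the log raw counts, Y. Each subtype-by-plate group with at least 12 samples gives me two pseudo-samples, averaging its three largest and its three smallest libraries. After I subtract each pair's mean, the top k right singular vectors of the stacked pseudo-samples become α. Taking housekeeping genes as initial controls, I'll estimate W = Yc·αcᵀ(αc·αcᵀ)⁻¹, where c marks control columns and Yc is centred. Then I'll correlate genes in Y − Wα.

I want the lowest k that clears the dependence while keeping subtypes and known pairs, since confounded biology can go too. It isn't established that this beats per-gene regression, so I'll compare both on those checks.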